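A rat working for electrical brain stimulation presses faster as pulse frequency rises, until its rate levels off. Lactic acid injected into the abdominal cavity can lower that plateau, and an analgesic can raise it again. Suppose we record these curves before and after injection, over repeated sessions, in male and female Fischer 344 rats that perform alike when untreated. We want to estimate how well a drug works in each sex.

The depression left after treatment depends on both the drug and the size of the challenge. Write the acid's effect as D = maximal rate before − maximal rate after. D depends on concentration and sensitivity, and untreated curves reveal neither.

A drug that overcomes a small D can fail against a large one. We therefore need D(female, female concentration) ≈ D(male, male concentration), with responding only partly suppressed. Solve this by trying ascending concentrations in a few animals of each sex. In this strain, at 1 ml/kg, anticipate about 1.8% for females and three times that, 5.4%, for males.

Next, D is interpretable only if the starting rate is normal. Females given 5.4% even once can almost cease responding and remain below baseline two weeks on, which subtraction would hide. Hence avoid that exposure and verify each rat's original baseline before retesting.

Finally, concentration now varies with sex, so estimate efficacy separately and state each concentration. The threefold ratio rests on little evidence, and laboratories report inconsistent findings, so test it with your own concentration series.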